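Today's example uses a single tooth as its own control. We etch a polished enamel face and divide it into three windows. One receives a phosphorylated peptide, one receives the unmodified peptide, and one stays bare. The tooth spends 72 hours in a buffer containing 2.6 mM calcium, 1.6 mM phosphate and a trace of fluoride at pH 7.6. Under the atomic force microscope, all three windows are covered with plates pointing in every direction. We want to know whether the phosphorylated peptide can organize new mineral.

You may be ready to say no, since the windows are so well matched. But they also shared a bath, and that bath is strongly supersaturated. Mineral probably formed spontaneously and piled up on every surface, burying whatever the peptide was doing. Aligned enamel underneath and a little fluoride do not reliably prevent this.

So the change that matters most is to repeat the experiment in a medium that deposits slowly, such as artificial saliva, and allow about six days. Write down its composition, and keep the old buffer for comparison.

Before using any teeth, hold each medium alone at 37 °C for a day. Look for sediment and follow extinction at 405 nm, reading frequently at first. A rise suggests precipitation, and a later fall may mean crystallization. If the liquid precipitates, reduce calcium, phosphate or pH and check again, because even half strength can fail.

Next, pilot your three windows, and prefer a medium that leaves both control windows nearly bare. Renew it daily, and remove teeth at about three and six days. Mineral may convert within an hour in a tube, but rebuilding a surface takes days.

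Then section through the windows and look for parallel crystals continuous with the enamel. A surface scan cannot show that junction, and hydroxyapatite diffraction peaks can come from a jumble too.

Finally, use nanoindentation, including sound and freshly etched reference areas. Hardness recovery is (treated − etched)/(sound − etched), so a value near one means that hardness is restored.

If only the coated window has a thin aligned layer, incubate longer. If all three are jumbled again, question the medium first. This advice rests on limited laboratory evidence, and saliva may help through inhibitors as well as lower supersaturation, so let your own blanks and controls settle the conditions.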